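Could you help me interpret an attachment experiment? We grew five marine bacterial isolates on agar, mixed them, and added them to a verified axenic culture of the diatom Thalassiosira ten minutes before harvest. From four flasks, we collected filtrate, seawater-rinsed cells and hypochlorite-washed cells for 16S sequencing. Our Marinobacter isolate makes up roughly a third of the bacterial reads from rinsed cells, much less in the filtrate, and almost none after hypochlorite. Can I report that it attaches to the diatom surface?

Yes, provided the routine controls hold up. Loss after bleaching is ambiguous when a bacterium has had the chance to establish itself inside the host. An internal resident can then lose most of its read share, possibly because bleach damages its DNA or removes an abundant extracellular stage. In an established mixed culture, you would leave its location unresolved until you had images.

Your diatoms, however, were free of bacteria until ten minutes before harvest. These walled cells do not engulf prey, and there was no time for an internal population to develop. You can use the ordinary interpretation, as follows.

1. Remove chloroplast and mitochondrial reads, and match the remaining sequences to your five isolates. Check that Marinobacter can be distinguished from the other four.
2. Inspect your extraction blanks. The bleached samples should contain very little bacterial DNA, so reagent contaminants may dominate them and make their percentages unstable.
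3. Compare rinsed cells with filtrate within each flask. Consistent enrichment on the cells indicates that Marinobacter is retained more readily than the mixture as a whole.
4. Put the bacterial mixture through the same filtration and rinses without diatoms. This tells you whether clumps caught on the filter could account for the apparent attachment.
5. Confirm that the decline after hypochlorite appears in all four flasks, and read it as removal of external bacteria.
6. Report the percentages for all three fractions, their spread among flasks, the wash conditions and the contact time. Keep them labeled as read shares, since they do not count bacteria per diatom.

If the control without diatoms shows little retention, write that Marinobacter attached to the diatom surface within ten minutes and withstood seawater rinsing. You do not need imaging to exclude an internal population for that claim.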